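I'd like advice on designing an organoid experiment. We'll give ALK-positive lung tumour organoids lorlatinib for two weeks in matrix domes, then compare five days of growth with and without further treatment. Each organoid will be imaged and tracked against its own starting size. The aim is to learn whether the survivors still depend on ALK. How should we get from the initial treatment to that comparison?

Uneven organoid size would worry most people, but tracking each from its own baseline deals with it. The harder part is that both arms descend from treated material. Whatever travels through the handover acts on both, shrinking the difference between them. Protein chemists see this when a human enzyme made in bacteria holds on to an inhibitory metabolite through dialysis, and so starts out inhibited in perfectly clean buffer.

If your organoids likewise enter fresh medium with ALK still off, the arms could grow alike, and you would wrongly decide that ALK no longer matters.

Removing a drug from the medium doesn't establish that its target is working. Alectinib persisters still have suppressed ALK phosphorylation after a day, with recovery by day 15. Retention inside cells is a possible explanation, but I can only suspect a similar delay with lorlatinib.

Let a pilot set your handover. Release, rinse and re-embed the organoids, then blot phosphorylated and total ALK at 0, 1, 3, 7 and 15 days, with never-treated and continuously treated organoids as references. Don't rely on phospho-ERK, which other receptors can restore. Begin the comparison at the first recovered time point, since tolerance can wane off drug, and verify phospho-ALK in the vehicle arm at both start and finish.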